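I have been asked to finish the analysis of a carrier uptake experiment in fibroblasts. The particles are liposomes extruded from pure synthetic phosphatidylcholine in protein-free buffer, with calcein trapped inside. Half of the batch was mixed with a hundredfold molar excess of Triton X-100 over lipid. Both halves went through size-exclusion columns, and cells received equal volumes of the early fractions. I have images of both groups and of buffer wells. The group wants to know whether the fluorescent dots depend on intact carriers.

Could the detergent sample still hold labeled particles? That is a real concern with ultracentrifuged cell vesicles labeled with CFSE, where resistant vesicles or protein aggregates can carry dye through the column. These liposomes, however, contain only synthetic lipid and soluble dye. There is no protein to aggregate, and this much Triton dissolves the bilayers, releasing calcein for the column to separate out.

I will use the treated sample as an ordinary negative control. I will threshold on the buffer wells, compare fluorescent area per cell, and attribute the detergent-sensitive signal to liposomal delivery.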